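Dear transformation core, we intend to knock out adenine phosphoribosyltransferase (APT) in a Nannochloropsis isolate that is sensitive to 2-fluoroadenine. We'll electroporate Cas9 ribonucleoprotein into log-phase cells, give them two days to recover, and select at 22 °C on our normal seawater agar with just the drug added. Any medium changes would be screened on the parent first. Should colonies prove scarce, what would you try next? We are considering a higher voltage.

Reply: Before changing the pulse, look at how you would vet the medium. You'd be letting unedited cells decide what is good for newly edited ones. The two can respond differently, so this kind of screen can reject a useful ingredient, and an argument from the pathway may only reinforce the mistake.

The ingredient we have in mind is adenine. Your parent might grow worse on it, and your mutants would seem unable to use it. If it nevertheless helps them, you would be raising the voltage and killing more cells to fix a loss that occurs on the plate.

In the diatom Phaeodactylum, APT selection on 10 µM 2-fluoroadenine should include 5 µg/ml adenine. This damages wild-type cells, yet recovers substantially more knockouts and keeps selection effective. The effect is unexplained, so for your alga it is only a lead, and the dose only a starting point.

Keep your voltage and drug concentration fixed, and share one transformation equally between plates with and without 5 µg/ml adenine. Put a no-guide sample on both. For each medium, multiply colonies by the fraction confirmed as edited and divide by cells plated. Keep the adenine if that yield rises and the no-guide plates stay empty.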